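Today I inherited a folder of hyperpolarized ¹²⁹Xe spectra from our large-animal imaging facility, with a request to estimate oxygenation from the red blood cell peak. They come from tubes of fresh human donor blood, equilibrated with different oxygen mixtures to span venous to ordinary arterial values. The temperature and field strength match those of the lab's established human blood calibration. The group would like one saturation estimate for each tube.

Most people would read saturation straight off the human curve, where the shift rises with oxygenation. Is there any reason I shouldn't? That would mislead me in ventilated pigs, whose red cell peak falls instead and seems to go on falling past full arterial saturation while the membrane peak holds still. There I would need a pig calibration against arterial oxygen pressure. These tubes hold human blood in the ordinary range, under matching conditions. I'll fit each peak, convert it with the existing curve and report saturation with its uncertainty.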